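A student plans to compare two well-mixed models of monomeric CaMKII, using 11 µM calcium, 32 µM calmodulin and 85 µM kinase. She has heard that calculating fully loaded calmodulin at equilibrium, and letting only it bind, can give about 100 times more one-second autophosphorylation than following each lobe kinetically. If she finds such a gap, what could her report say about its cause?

1. What explanation can she offer?

The kinetic model probably gives less because both lobes are rarely full together.

2. Does the gap prove that assuming equilibrium is responsible?

No. It belongs to the whole shortcut, including four-ion cooperativity and omitted partly loaded complexes. Different constants or calcium depletion handling could also produce it.

3. How can she narrow it down?

She should match affinities and kinase rates, then feed the shortcut the kinetic model's free-calcium trace. If the gap vanishes, she should blame constants or calcium accounting. If it survives even removing all partly loaded kinase complexes, she should report that equilibrium is implicated.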